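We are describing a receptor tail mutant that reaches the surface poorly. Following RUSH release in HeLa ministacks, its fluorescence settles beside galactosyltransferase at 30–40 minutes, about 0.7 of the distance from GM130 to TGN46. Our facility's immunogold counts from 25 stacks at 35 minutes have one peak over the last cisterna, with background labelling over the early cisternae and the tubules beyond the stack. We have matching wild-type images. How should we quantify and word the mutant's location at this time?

You can describe the mutant as concentrated in the trans cisterna at 35 minutes and use the standard position analysis.

A reading of 0.7 is ambiguous when cargo might be split between the cis face and the trans-Golgi network (TGN), as can happen while the ER is still emptying. The two pools then average to a place that neither occupies. Your gold counts show a single peak and neither flanking pool, so the fluorescence centre represents a real location.

1. Prepare mutant and wild-type images identically, with background subtraction and channel alignment. Use cells with comparable expression.

2. Keep ministacks lying side-on, and discard overlapping or saturated ones using criteria fixed beforehand.

3. Find the intensity-weighted centres along each stack's axis. If R is the receptor, G is GM130 and T is TGN46, the relative position is (R − G)/(T − G). Calculate it for galactosyltransferase as well.

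4. Plot positions against time, showing the spread among stacks and the mean of each independent experiment. Base your statistics on the experiments.

5. Beside that plot, show the percentage of gold in each cisterna and the TGN. Explain how the facility oriented the stacks and identified the tubulovesicular region.

6. Write that the mutant progresses through the stack and lies predominantly in the last cisterna at the time examined.

Keep the statement to that construct and time. The mutant's gold counts do not validate an intermediate reading for the wild type, and they do not tell you which route the few escaping molecules take. You need neither a furin reporter nor a longer chase to answer the location question you asked.

Different laboratories have obtained mixed answers about late Golgi transport, so no pattern should be assumed to hold everywhere. Check that fluorescence and gold agree across your own preparations, and then go ahead with the figure.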